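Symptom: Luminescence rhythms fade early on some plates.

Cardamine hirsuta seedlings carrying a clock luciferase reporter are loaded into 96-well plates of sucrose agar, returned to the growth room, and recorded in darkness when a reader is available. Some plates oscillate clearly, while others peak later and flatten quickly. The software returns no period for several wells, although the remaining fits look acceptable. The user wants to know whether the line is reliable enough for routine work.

Traces like these can arise when loaded plates spend different numbers of days under light/dark cycles. In Arabidopsis, each extra cycle in the wells can increase later damping and delay phase by about an hour. After three, roughly a quarter of seedlings may be unfittable. That evidence is from one laboratory and needs checking in Cardamine.

Diagnosis: Before discarding the line, plot damping, second-peak phase and percentage of failed fits against days in wells. Use one fitting window covering at least three cycles. Recalculate mean relative amplitude error (RAE) as (sum of fitted RAEs + number of failures) / all seedlings. Higher values mean weaker rhythms. The successful fits look reassuring because the weakest plants have dropped out. Confirm by giving seedlings zero to three cycles in wells and recording them at equal age.

Remedy: Finish entrainment on growth plates, transfer late in the day, and record from that dusk. Stagger sowing and transfer around reader bookings so that no loaded plate waits. Adding recovery days may worsen the fault.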